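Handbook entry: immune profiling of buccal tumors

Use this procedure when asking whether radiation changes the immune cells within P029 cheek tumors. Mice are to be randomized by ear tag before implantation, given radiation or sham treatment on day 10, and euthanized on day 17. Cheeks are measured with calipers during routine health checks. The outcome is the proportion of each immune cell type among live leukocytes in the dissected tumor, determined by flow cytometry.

1. Keep the ear-tag allocation. Unblinded serial caliper readings near 100 mm³ in irradiated P029 cheeks often reflect almost no tumor on CT, which matters for size-based enrollment and fold-change. Here, groups are set before any tumor exists.
2. Treat and harvest on the stated days, subject to humane endpoints, so that timing matches across groups.
3. Process both groups together, so that staining batches don't mimic a radiation effect.
4. Compare immune proportions as planned. They use no starting volume, so proceed without extra baseline checks.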